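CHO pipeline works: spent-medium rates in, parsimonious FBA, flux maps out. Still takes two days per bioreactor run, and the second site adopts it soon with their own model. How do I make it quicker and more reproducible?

I'd turn it into one scripted workflow that runs from raw instrument exports to finished maps, with everything specific to a site in a configuration file. Time one run first. Parsimonious FBA should take seconds, so the two days probably go on spreadsheets, chasing infeasible solutions and drawing maps.

Use a fixed input template with explicit units, and calculate rates against integrated viable cell density for each culture phase, correcting for feeds, sampling and glutamine breakdown. Apply the rates as bounds reflecting measurement error. When they are infeasible, have the script find and report the smallest relaxation needed. Then load the fluxes onto a saved Escher map. COBRApy with Snakemake suits this well, though if you use MATLAB, automating your existing code will be quicker than rewriting it.

The second model is the main handover risk. Keep reaction identifiers, biomass reaction, cell dry weight and maintenance ATP in the configuration, and check their model with MEMOTE. Their identifiers will also need matching to your map. Compare how shared reactions are written, too. Doubling a reaction's coefficients halves its flux and its cost in parsimonious FBA, so chemically identical models can favour different routes. If the scaling differs, agree on one convention, or have both sites minimise total metabolite turnover (summed production of intracellular metabolites), where scaling cancels.

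Keep the code and models in Git, pin package and solver versions in a container, and include one reference run with expected results. Have the second site reproduce that with your model before running the same data through theirs, which separates installation problems from model differences. Compare key fluxes using flux variability ranges, since even parsimonious solutions aren't always unique.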